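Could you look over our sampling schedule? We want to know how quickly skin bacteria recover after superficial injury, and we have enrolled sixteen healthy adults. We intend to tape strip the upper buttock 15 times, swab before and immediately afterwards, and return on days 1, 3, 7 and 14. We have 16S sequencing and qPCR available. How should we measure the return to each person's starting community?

A quick analysis of that design could make recovering skin look persistently disturbed. After about 15 strips, bacterial DNA is typically undetectable here, so your second swab would probably fail or reflect contaminants. The surface swab alone can also understate recovery, because day 14 communities tend to resemble the deeper stratum corneum.

1. Take your deep baseline at about 10 strips. Results differ between laboratories, so first run 16S qPCR after 0, 5, 10 and 15 strips, and adopt the deepest level reliably above blanks.
2. On one buttock, prepare three separate 2 cm² patches with 0, 5 and 10 strips, adjusted to that pilot. Immediately swab each once, using about 50 firm strokes of a moistened swab.
3. On the opposite buttock, strip four patches 15 times without swabbing first. Sample an unused one at each visit.
4. Confirm that every baseline exceeds air-exposed swabs processed alongside it.
5. Calculate weighted UniFrac distances from each follow-up to that person's surface and deep baselines, and report both trajectories.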